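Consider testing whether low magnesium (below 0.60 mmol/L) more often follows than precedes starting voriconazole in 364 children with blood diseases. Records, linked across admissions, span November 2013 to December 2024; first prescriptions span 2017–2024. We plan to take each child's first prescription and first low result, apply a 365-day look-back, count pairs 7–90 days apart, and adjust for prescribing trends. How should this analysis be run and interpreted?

This is a sequence symmetry analysis, which depends on both events being new. A short look-back could mislabel continuing treatment or recurrent low magnesium as a first event. Here, however, records are linked across admissions and begin more than three years before the earliest prescription, so the start of the database hides little. Antifungal courses and magnesium disturbances generally cluster over weeks to months, well within 365 days. Changing the ratio appreciably would require a sizeable share of pairs to be misclassified or excluded, mainly in one direction, and the exact look-back length is unlikely to do that. It should serve as a search for earlier events, without requiring a year of attendance from newly diagnosed children.

A separate concern is that voriconazole often starts when testing intensifies and magnesium-wasting drugs are introduced. Comparing children with themselves removes fixed differences but leaves these changes, which could be large enough to raise the ratio. This limits causal interpretation, although the question of which event is recorded first remains answerable.

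The analysis can proceed with the 365-day look-back. Each child's earliest prescription and earliest result below 0.60 mmol/L should be identified from the whole linked record, keeping pairs 7–90 days apart and omitting prescriptions in the final 90 days of the data. The crude ratio is the number with voriconazole first divided by the number with low magnesium first. Dividing this by the ratio expected from calendar trends, calculated with the same window, gives the adjusted ratio. Both counts and a 95% interval should be reported, since only some of the 364 children will contribute. Look-backs of 180 or 730 days should give much the same result. An interval wholly above 1 indicates that low magnesium is more often first detected after initiation, a safety signal to assess against testing frequency and co-medication. An interval spanning 1 means that no asymmetry has been demonstrated.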